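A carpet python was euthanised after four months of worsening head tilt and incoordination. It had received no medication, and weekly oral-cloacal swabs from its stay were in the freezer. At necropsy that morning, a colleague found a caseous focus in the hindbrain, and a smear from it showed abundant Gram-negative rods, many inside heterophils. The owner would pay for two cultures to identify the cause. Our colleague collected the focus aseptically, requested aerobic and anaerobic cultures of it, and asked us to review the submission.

Culturing the damaged organ can be a poor choice when a python has carried sunshinevirus for months. In that setting, the brain shows lesions but seldom yields virus, possibly because some of the injury is immune-mediated. Scarce cultures are then better spent on a filtered oral-cloacal swab, selected for its high qPCR load, and on pooled liver and kidney.

Here, however, the smear shows plentiful bacteria in the very material being cultured. Their presence inside heterophils supports an active infection rather than contamination after death, and the snake received no antibiotics that might suppress growth. Our colleague therefore has direct evidence of where the organism is. The stored swabs would mostly grow ordinary mouth and gut flora, and could not show which organism had invaded the brain.

The submission should go ahead as written. The fresh material should reach the laboratory promptly, with the anaerobic portion in suitable transport medium. Any growth should be compared with the smear, and the adjoining brain should be fixed for histology as usual.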